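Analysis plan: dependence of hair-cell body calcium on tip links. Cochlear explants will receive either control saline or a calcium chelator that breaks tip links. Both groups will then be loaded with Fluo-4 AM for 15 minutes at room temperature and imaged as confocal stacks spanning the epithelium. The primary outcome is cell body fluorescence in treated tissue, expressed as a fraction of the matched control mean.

We will measure only the lower half of each soma. In side views, equal-sized boxes will run from halfway down the cell to just inside its basal pole. The upper soma is excluded because it holds dye, apparently trapped in organelles, that stays bright when transduction stops, even after brief room-temperature loading. Including it would pull the ratio toward 1 and could conceal the roughly twofold drop expected basally. We will check bundle-to-base intensity profiles in both groups and, if bright puncta cross the midpoint, lower the top edge for all cells.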